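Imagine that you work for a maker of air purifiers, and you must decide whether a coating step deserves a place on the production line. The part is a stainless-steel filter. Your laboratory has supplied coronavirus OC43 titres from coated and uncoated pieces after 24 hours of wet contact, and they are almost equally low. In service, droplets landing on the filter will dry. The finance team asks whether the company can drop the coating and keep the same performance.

That decision depends on why the titres match. Perhaps the virus simply decayed on both surfaces. Or perhaps both are active, since bare stainless filter can take roughly four to five log off recoverable OC43 during a wet day. The metal may lose that effect when droplets dry quickly, while a coating keeps working. You could be about to remove the only thing that helps in service.

So run the test again, adding three or more empty sterile plastic dishes. Give them the same inoculum, cover film, incubation and recovery as the filters. Rinse some uncoated pieces immediately, too.

You now have four mean log₁₀ titres per square centimetre. Call the immediate one U₀, and the incubated plastic, uncoated and coated ones P, U and C. Report four differences. U₀ − P is what time alone does. P − U is what the steel adds. P − C is the activity of the whole coated part. U − C is the standard reduction, which is all that finance has seen.

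Look at the titres themselves. Are they near the detection limit? Do the incubated controls meet the minimum recovery in ISO 21702? If plastic and steel both collapse, shorten the exposure. If they are close and high, trust the standard comparison.

If steel falls far below plastic, you need a drying test. Put 75 microlitres of virus on 2.5 centimetre squares, coated and bare, and on plastic. Leave them open in a safety cabinet until dry, around three hours, then recover and titrate. Provided U now stays close to P, U − C is the coating's contribution, and that is the figure to weigh against its cost.

Flag P − C as nonstandard, and remember that it may include exposed metal. An active coated part can still be worse than bare steel, and filters can trap virus as well as inactivate it. Finally, little is known about how widely this behaviour holds, so test each virus, material and exposure your decision rests on.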